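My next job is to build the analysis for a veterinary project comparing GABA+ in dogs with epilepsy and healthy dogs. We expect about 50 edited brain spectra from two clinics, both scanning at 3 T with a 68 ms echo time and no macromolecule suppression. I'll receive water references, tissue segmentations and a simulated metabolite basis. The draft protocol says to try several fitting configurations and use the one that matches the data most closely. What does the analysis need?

The selection rule is the first thing I have to change. Any flexible component can soak up signal that I haven't modelled, so a close match won't tell me that the signal went to the right place.

There is a specific precedent in human brain spectra with this acquisition. When the basis has nothing for macromolecules at 3.0 ppm, a GABA peak with freedom to widen can engulf a feature at 3.2 ppm. Those fits look clean locally, yet can track grey matter fraction worse than fits with plain residual peaks. I don't know whether dogs and our fitter will behave that way, so I'll build in a check.

I'll start by completing the basis with a 3.0 ppm Gaussian, scaled to two protons and 14 Hz across at half maximum. The number I hand to the vets will be its sum with GABA.

That won't guarantee a properly confined peak, which makes the plots essential. For each clinic I want the mean spectrum from 2.8 to 3.4 ppm, overlaid with every component, the baseline and the residual. If the peak lies over 3.2 ppm, I'll refit about 20 spectra with the linewidth capped, including both kinds of dog from both clinics. If the baseline bulges into the peak, I'll try stiffening it. Then I'll see whether dogs swap ranks, or whether one group or clinic moves more than the other.

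Could grey matter help me choose? I would use water-referenced estimates with no tissue correction, scale each clinic and method to the global median, and compute a rank correlation after removing bivariate outliers. But that needs a large sample with varied tissue fractions, and it can overlook a distorted baseline. With 50 dogs I'll give it little weight.

Once the model is fixed, I'll still use unusually large residuals to flag suspect scans. If the trial refit only changes the scale, the within-clinic comparisons stay. If it reorders dogs or shifts groups or clinics unevenly, I'll refit the lot with a model that has neither fault and report both sets of results.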